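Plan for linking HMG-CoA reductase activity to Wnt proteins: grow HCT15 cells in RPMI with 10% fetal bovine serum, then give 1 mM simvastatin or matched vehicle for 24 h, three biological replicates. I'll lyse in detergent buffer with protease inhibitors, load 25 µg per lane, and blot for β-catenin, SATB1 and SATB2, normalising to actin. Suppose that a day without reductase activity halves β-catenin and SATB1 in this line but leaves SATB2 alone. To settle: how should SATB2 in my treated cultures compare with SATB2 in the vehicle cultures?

If simvastatin only inhibited the reductase, SATB2 would match vehicle. But 1 mM is roughly a hundred times the usual culture dose of 1 to 10 µM. It amounts to about 0.4 mg/mL of a lipophilic drug, far beyond the lactone's solubility in water, and even the more soluble acid form should damage membranes and mitochondria at that level. By 24 h I expect most cells to be rounded, detached or dead.

Dying cells stop making protein and degrade nuclear proteins, so SATB2 can fall without being regulated by the reductase. Loading 25 µg and normalising to actin won't correct this, because proteins are lost at different rates.

I should check whether I meant 1 µM, then titrate from about 1 to 20 µM, measuring viability and cleaved PARP. Mevalonate rescue will show which changes depend on the reductase.

At a tolerated dose, SATB2 should match vehicle. At 1 mM it will probably be lower or degraded through toxicity, if I recover enough protein to blot.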